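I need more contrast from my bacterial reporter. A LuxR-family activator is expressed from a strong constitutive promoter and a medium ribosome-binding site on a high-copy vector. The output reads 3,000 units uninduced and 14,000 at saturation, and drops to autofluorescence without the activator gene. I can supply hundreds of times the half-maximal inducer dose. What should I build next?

Most people would first strengthen expression to lift the maximum. Yet even a medium site can leave this activator in great excess, causing ligand-free activation and reducing induced output. Go very weak instead. Give the activator BBa_B0033, nominally 1% of strong BBa_B0034, and build another version that adds an inefficient start codon. Keep reporter translation strong. Expect less leak, possibly more output, and a higher half-maximal dose, which you can afford. Activators differ, so titrate both against your original and choose the best ratio that still saturates at your working dose.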